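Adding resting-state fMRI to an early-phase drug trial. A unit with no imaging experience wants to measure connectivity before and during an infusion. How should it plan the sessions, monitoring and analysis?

Partner with an established MRI centre, involve its physicist and analyst before writing the protocol, and keep imaging exploratory. I'd use a randomised, double-blind, placebo-controlled crossover, because a simple before-and-during comparison confounds drug with drowsiness and time. Around 20 to 24 completers will detect only fairly large effects. Allow at least five half-lives for washout, or use larger parallel groups if effects persist.

Book about 90 minutes per visit, matching time of day, caffeine and sleep. Acquire a T1, field maps and a 10-minute baseline, then 20 to 30 minutes during infusion, including 10 minutes near peak or steady concentration. Reasonable 3T settings are 2.5 mm voxels, multiband 4, a TR near 1 second and a TE of 30 ms, with eyes open on a cross. Multi-echo is better for orbitofrontal targets, and a short perfusion scan helps if the drug is vasoactive. Take drug levels from the opposite arm and sleepiness ratings between runs.

Scan only doses already tolerated outside the magnet. Use an MR-conditional pump and monitors for ECG, blood pressure and saturation, and save pulse, breathing and end-tidal CO2 traces, since physiological changes can mimic connectivity effects. Have a clinician present, write stopping rules and rehearse evacuation, because resuscitation must happen outside the magnet room. Account for the dead space of long infusion lines, which can delay dosing by minutes.

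Prespecify one or two networks and compare change from baseline between drug and placebo in a mixed model that includes period. Preprocess with fMRIPrep, then regress out motion, white matter, CSF and physiological signals together with noise components from independent component analysis (ICA, for example FIX). Drug-related artefacts can survive even good physiological regression and resemble increased connectivity, so apparent increases between regions may become decreases after ICA. Since ICA can also remove neural signal, compare results with and without it and report disagreements as pipeline-dependent. If they differ, substitute phase-randomised copies of the ICA regressors to check whether regressor count alone explains it. Set exclusions before unblinding, such as mean framewise displacement above 0.3 mm, and report results with and without global signal regression.

Finally, run two or three complete saline pilots and analyse them before dosing anyone. If infusing in the scanner proves impractical, scan before and immediately after dosing outside it.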